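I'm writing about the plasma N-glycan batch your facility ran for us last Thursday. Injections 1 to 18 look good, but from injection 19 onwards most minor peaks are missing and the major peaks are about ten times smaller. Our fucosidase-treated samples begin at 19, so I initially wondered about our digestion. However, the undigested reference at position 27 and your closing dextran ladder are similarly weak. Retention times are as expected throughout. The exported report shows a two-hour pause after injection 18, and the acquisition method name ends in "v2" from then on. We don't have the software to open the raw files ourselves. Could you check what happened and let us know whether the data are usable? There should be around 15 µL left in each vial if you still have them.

This looks like a problem with our run, since your digestion could not have weakened the undigested reference or our ladder. The raw files and instrument log still need checking, but my best guess is that the "v2" method used a lower fluorescence gain or different wavelengths. A smaller injection volume is next, followed by an autosampler or detector fault after the pause.

I'll compare the two methods, look up why the run stopped, and overlay the opening and closing ladders. If the settings match, a fresh ladder will help distinguish an instrument fault from a problem with the vials. I'll send you the findings with PDF and CSV traces.

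Injections 1 to 18 should be usable. From 19 onwards, the major peak positions are informative, but please don't use the percentages or interpret missing peaks as digestion. Reintegration may recover minor peaks that fell below the reporting threshold, though not those lost in noise.

If the vials are still here, 15 µL should be enough to reinject. Once a ladder confirms normal response, I'd rerun 19 onwards with the original method, plus one early sample for comparison. Please keep any remaining labelled material frozen as a backup. There is no need to repeat your digestions for now, and I'm sorry for the trouble.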